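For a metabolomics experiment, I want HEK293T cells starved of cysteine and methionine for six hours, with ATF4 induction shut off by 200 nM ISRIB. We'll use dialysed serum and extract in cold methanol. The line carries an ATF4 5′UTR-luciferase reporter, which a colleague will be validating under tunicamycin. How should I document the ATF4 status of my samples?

Best answer: Amino acids sneaking in with the serum would be the usual concern, but yours is dialysed.

The catch is that your handiest indicator will be certified under somebody else's conditions. An indirect signal has its own range and requirements, and a new treatment can alter those without equally altering the thing you care about. Starvation induces this reporter rather weakly, and may limit luciferase production too. Rely on it, and you could label a metabolome "no ATF4 induction" when ATF4 is still elevated.

Whatever the mechanism, ISRIB can return the reporter to baseline in cysteine/methionine-starved HEK293T cells while only partly reducing the native protein, even though it blocks both after tunicamycin.

Seed sister dishes for fed, starved and tunicamycin conditions, each with and without ISRIB. When you extract metabolites, harvest these for both luciferase and an ATF4 Western. Record the two inhibitions separately, and label your samples according to the Western, which will probably mean "ATF4 reduced".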